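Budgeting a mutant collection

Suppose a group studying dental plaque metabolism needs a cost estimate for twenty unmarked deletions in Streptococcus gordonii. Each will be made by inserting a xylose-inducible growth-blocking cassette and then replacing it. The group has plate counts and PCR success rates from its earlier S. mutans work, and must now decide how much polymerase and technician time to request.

The natural approach is to reuse the old success rate with a safety margin. No ordinary margin covers complete failure. Cassettes that are interchangeable in S. mutans can differ a thousandfold in S. gordonii, where fst-sm selects with XylR(A7T) but scarcely with XylR(A7S). A five-colony screen can become thousands.

Fund a pilot first, since evidence across strains is sparse. Sequence the cassette, then compare variants in the target strain at the intended loci, dividing uninduced by induced CFU/mL. Budget around variants that reach 1,000 and grow normally uninduced, and replace any that score near one.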